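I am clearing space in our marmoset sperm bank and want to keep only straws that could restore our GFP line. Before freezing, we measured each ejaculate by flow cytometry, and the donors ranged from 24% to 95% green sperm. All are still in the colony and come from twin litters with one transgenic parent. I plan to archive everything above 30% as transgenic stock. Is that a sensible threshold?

No fluorescence threshold is established, so genotype the donors before discarding anything. Marmoset twins share blood stem cells, and a carrier's non-transgenic brother can have green sperm without detectable transgene DNA in them. How often is unknown, as evidence is sparse.

Run transgene PCR, with positive, negative and host-gene controls, on sperm and on skin fibroblasts cleared of blood cells by freezing, thawing and at least five days of reculture. Archive donors positive in both. Double negatives should not be expected to restore the line. Resolve disagreements using purified sperm.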